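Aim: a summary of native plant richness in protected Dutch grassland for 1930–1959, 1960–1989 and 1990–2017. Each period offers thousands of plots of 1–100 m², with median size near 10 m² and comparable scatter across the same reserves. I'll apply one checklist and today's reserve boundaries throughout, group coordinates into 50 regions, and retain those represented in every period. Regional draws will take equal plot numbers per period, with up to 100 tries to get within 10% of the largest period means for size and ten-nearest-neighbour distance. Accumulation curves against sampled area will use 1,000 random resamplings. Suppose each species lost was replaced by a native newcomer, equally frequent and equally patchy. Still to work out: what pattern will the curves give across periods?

The three curves should lie almost on top of one another, rising steeply at first and then flattening, with similar richness at any given sampled area and no consistent ordering by period.

An accumulation curve depends on how many species there are, how often each occurs and how clumped each is. Species names do not enter into it. Replacing each loss with an equally frequent, equally patchy native preserves all three properties, so the expected curve is unchanged.

Could leftover differences in plot size or spacing separate the curves anyway? Many small, scattered plots do collect species faster than a few large, clustered ones of the same total area. For that to create a trend, however, the periods would need to differ systematically in sampling. Here they start with similar sizes and scatter in the same reserves, and the draws equalise regional plot numbers and aim to match size and spacing within 10%. Even treating a full 10% size mismatch as extra area, a typical species–area exponent of roughly 0.25 gives only about 2–3% more species, and plotting against area removes much of that. Draws that miss the tolerance still come from comparable pools.

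The summary should report stable native richness across 1930–2017, with broadly overlapping resampling bands. The replacement itself will appear in the species lists for each period, as losses balanced by gains.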